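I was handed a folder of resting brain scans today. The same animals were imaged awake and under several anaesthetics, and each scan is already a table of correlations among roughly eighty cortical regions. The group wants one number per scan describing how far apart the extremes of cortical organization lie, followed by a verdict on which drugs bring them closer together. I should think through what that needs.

Such numbers come from pruning each row, measuring similarity between rows and taking the range of the first diffusion gradient. With the usual 10% retention and normalized angle, I could wrongly call a drug inactive, perhaps because too little contrast survives.

I'll commit now to cosine at 10% as primary, then run normalized angle at 10%, 50% and 90%. Tuning alpha would buy little, so it stays at 0.5. I'll check graph connectedness, compare like settings and show every effect size. Since the evidence is slim, I want directions to agree.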